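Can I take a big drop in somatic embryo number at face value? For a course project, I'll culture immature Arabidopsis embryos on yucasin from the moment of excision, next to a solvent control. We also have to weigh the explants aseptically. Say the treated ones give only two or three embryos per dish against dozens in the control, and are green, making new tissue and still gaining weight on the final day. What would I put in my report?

Yes, you can read that drop in the normal way. Counts become misleading when explants die, as immature Arabidopsis embryos are known to do on direct transfer to yucasin, or when nobody has checked whether they lived. Those cases call for a repeat comparing direct plating with a one-day preculture.

Yours would be green and adding tissue right up to scoring, so death could not explain the missing embryos. Keep your schedule, give the weights alongside the counts, and write that yucasin reduced embryo formation in explants that continued to grow.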